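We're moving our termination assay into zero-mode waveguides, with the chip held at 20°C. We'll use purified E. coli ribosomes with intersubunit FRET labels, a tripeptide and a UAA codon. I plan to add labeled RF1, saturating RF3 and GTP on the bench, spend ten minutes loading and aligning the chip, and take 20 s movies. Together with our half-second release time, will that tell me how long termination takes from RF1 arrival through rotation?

No. Termination will finish during alignment, leaving you to film rebindings. Those skip a delay that makes the first binding-to-rotation interval about 30 s in your conditions, even at saturating RF3. Adding release time cannot restore it.

Align the chip with peptidyl-tRNA still intact, begin acquisition, and then inject the factors. Extend the movies to six minutes, using long-lived dyes. Keep illumination from warming the chip, as only about a second of the delay remains at 30°C. In each well, time from the first RF1 arrival to rotation, and average those intervals.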